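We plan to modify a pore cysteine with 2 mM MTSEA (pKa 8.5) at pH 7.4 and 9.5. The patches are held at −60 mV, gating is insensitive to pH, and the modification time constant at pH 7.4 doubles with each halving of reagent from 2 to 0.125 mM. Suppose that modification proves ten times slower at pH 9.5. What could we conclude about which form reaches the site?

We are reading a rate as a measure of how much active reagent is present. That fails when a process is near its top speed. Some pore cysteines behave this way in millimolar MTSEA, probably because they must wait to be exposed, and a tenfold loss of active reagent slows them only about twofold.

Such a site, however, would barely respond to the first halving of the dose. This one responds in full, so its time constant plotted against inverse concentration has a negligible intercept, and ordinary bimolecular scaling applies.

Raising the pH cuts charged MTSEA from 1.85 to 0.18 mM, while the neutral form rises about twelvefold. Tenfold slowing would therefore support the charged form as the one that reaches the cysteine.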